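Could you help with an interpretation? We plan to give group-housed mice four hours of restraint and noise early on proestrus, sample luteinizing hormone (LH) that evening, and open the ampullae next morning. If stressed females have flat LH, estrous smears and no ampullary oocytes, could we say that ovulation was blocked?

Your design leaves a long stretch unobserved, and a short-lived signal can rise and clear within it. Lung researchers face this when a macrophage dye appears briefly in other cells during allergen challenge, escaping checks made before and after.

Oocytes likewise pass through the ampulla, so early departures would inflate your count of blocked mice.

That result wouldn't establish blockade, because some such animals carry oocytes lower down, apparently having ovulated early. The smear can't help, as it reflects estradiol exposure even without ovulation. Remove both oviducts intact, 16 to 17 hours after the expected LH peak. When an ampulla is empty, open the whole tube with fine needles and record oocyte number and location. Reserve "no ovulation detected" for mice with nothing anywhere on either side.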